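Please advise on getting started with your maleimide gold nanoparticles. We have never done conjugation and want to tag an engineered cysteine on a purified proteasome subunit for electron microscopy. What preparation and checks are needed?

Start with a small trial on the isolated subunit, alongside a version lacking the engineered cysteine. Exposed native cysteines will also label, so that control matters most. Follow the product insert for reconstitution and capacity.

1. Prepare degassed 20 mM phosphate, 150 mM NaCl and 1 mM EDTA at pH 7.0.
2. Reduce the protein, ideally at 10 to 50 µM, with 1 mM TCEP for 30 minutes. Check an aliquot on a nonreducing gel, since engineered cysteines can form dimers that occasionally resist TCEP. If dimer remains, try 10 mM DTT for 30 minutes and recheck. Desalt thoroughly, since leftover reductant competes for maleimide and thiols can damage gold.
3. Confirm free thiol with Ellman's reagent if you can spare the protein.
4. Reconstitute the gold just before use, because maleimide hydrolyzes. For small monofunctional clusters, try two to five particles per protein. Larger multivalent particles need much lower concentrations and a ratio titration.
5. Incubate for two hours at room temperature or overnight at 4 °C, then quench as the insert directs.
6. Separate by size exclusion, monitoring 280 nm and the gold's visible absorbance.
7. Look for a shift on an unheated, nonreducing gel, then check for dispersed particles by EM. Clusters below 2 nm are hard to see in heavy stain and may need cryo-EM.

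If labeling is poor, suspect leftover reductant, reoxidation or a buried site. Check these before extending the reaction, which can put gold on lysines. If you're reassembling the proteasome, confirm incorporation and activity on a native gel before collecting data.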